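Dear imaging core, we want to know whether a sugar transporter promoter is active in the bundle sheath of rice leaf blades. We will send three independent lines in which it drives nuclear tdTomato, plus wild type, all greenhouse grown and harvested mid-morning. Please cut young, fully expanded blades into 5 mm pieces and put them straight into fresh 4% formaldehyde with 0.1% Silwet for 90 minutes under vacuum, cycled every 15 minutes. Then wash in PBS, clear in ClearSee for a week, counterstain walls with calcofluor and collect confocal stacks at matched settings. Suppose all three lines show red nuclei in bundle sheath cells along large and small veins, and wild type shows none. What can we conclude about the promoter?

The observation would be red fluorescence in bundle sheath nuclei of three independent lines, with none in wild type. The detector records any light in that band, and rice leaves offer chlorophyll, lignified walls, phenolics and fixation products as other sources. These should appear in wild type too, given identical processing and settings, and they would not be expected to confine themselves to nuclei. Calcofluor bleed-through would likewise trace walls in every sample.

Real tdTomato could still mislead about the promoter. A neighbouring enhancer might drive one insertion, but is unlikely to give the same pattern three times. Protein might arrive from adjacent vascular cells, but a tandem dimer targeted to the nucleus is a poor candidate for movement through plasmodesmata. Cutting could induce a sugar transporter promoter, yet the pieces go straight into fixative, leaving little time to make and mature new fluorescent protein.

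Rice blades are waxy and hard to infiltrate, which the small pieces, surfactant and vacuum cycles address. Uneven fixation, incomplete clearing or loss of fluorescence would hide signal, so they could explain dark cells but would not create red nuclei. That limits statements about where the promoter is silent, while leaving a positive result intact. Cell identity should be manageable, since the wall stain outlines the large sheath cells around each vein and separates them from the mestome sheath inside.

The reporter is also stable, so its presence reflects expression accumulated over some time. It does not show transcription specifically at mid-morning, and a cloned promoter may lack elements that regulate the native gene. Neither point undermines the question being asked.

I would conclude that this promoter fragment is active in the bundle sheath of both large and small veins in young, fully expanded blades under these greenhouse conditions, without claiming that it is exclusive to those cells. I would be highly confident of that reading and would run the protocol as written, since the independent lines and matched wild type already supply the controls it needs.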